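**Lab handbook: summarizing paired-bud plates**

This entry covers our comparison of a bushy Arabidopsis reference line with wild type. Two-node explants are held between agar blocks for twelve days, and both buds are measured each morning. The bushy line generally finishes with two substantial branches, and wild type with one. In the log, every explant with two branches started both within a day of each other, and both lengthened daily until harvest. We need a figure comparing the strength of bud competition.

1. **Consider how the paired branches arose.** Final lengths understate competition when a dominant branch stops and the inhibited bud grows afterward. Here the pairs started together and kept going, so no such catch-up occurred and the standard endpoint analysis applies.
2. **Identify explants with at least one active bud.** Use growth above about 2.5 mm/day, provided this divides slow from rapid growth in the log. Two dormant buds of similar size would otherwise pass for an evenly growing pair. State the percentage active for each line.
3. **Calculate the day-12 relative growth index for those explants.** Divide the longer length by the total of both. This puts large and small explants on one scale, from 0.5 for equal branches to 1 for total dominance.
4. **Plot the values by genotype.** Read a lower index in the bushy line as weaker competition, since its buds grew side by side.
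5. **List the longest bud's lag and peak elongation rate separately.** These describe timing and vigor, which can change independently of competition.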